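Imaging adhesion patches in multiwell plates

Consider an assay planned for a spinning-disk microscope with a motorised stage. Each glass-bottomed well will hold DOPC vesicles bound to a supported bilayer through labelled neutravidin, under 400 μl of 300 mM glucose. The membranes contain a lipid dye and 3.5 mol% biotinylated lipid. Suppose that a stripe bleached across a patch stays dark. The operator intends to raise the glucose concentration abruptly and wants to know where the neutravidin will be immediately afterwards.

The stripe that stays dark is the detail to treat with care. It suggests that the linkers cannot move, so that bonds would have to break in place and leave the patch evenly bright. However, photobleaching reports on a contact at rest. When a hyperosmotic shock opens blisters between the membranes, even apparently immobile biotin-neutravidin linkers move aside. Each blister becomes a dark hole, and its linkers collect in the contact that remains. In a patch this crowded, the holes tend to be small, close together and peripheral.

Darkness alone does not establish displacement, since supported patches later lose adhesion and linker signal near blisters and the rim. The deciding measurement is the total linker fluorescence during early fracturing.

1. Choose patches that have not been stripe-bleached, and record the lipid and linker channels before the shock.
2. While filming, replace 200 μl of the bath with 500 mM glucose, giving a 100 mM jump.
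3. Image an unshocked well with the same exposures and timing.
4. Locate blisters in the lipid channel and see whether they lack linker signal. If none form, try a 150 mM jump or less biotinylated lipid in a fresh well.
5. In each frame, subtract background and sum the linker intensity over the adhered area to obtain S(t). Use the sum, because the mean rises when the same linkers occupy less area.
6. Obtain the corresponding sum U(t) in the unshocked well, and calculate the retained fraction, [S(t)/S(0)]/[U(t)/U(0)].

If this fraction drops, or the blisters keep their linker signal, investigate broken bonds or anchors pulled out of the membrane. If it stays near one while dark holes open, conclude that the neutravidin has moved into the remaining contact.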